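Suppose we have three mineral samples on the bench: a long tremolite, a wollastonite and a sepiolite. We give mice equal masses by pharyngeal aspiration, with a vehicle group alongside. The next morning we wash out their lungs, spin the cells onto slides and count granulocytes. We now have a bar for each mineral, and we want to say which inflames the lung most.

You will be tempted to pick the tallest bar. But a cell enters that bar only if saline can reach it and carry it out. Long fibres can leave regions thickened and congested, and those regions may give up few cells. Your worst mineral could finish second.

So dose extra mice in every group, including vehicle, short-fibre and long-fibre controls, and collect them at the same hour without washing their lungs. Instil formalin and stain sections of every lobe, because the damage is patchy. With the labels hidden, score infiltrates, early granulomas and interstitial thickening on a scale you fixed beforehand.

Now put the scores beside the bars. If they agree, you have your order. If a mineral has severe lesions and a modest count, show both and call its position tied or unresolved. It earns the word "weak" only when both are low.

The evidence for such reversals is slim, and trapping is an untested explanation, so do not adjust the counts. Watch your long-fibre control instead. If only its tissue responds, distrust the order of your bars.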